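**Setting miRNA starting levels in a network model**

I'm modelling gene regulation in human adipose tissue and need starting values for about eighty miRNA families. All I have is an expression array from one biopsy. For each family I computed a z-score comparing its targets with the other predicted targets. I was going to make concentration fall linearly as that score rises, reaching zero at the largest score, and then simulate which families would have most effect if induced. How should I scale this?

Change the shape before choosing a scale: it should be flat across unshifted and positive scores. Clearly negative scores suggest abundant miRNAs, but positive scores do not identify miRNAs scarcer than those near zero. Your line would invent that difference, and the simulation could then favour those families just because you started them empty. Their scores may instead reflect the long, GC-poor 3′UTRs typical of raised target sets.

To define the active class, use conserved predictions and families with more than 50 expressed targets. Take all expressed predicted targets as your reference. Give one vote each for a one-sided Wilcoxon test and a one-sided Welch test showing lower log expression at p < 0.1. Give a third to a similar number of families with the largest ratio of targets below to targets above the reference median. Two votes earn a higher starting range.

Give every other family the same broad prior. Let the ranges overlap, since this screen is only modestly accurate and yields no concentrations. Resample the starting values, and directly measure any miRNA your conclusions depend on.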